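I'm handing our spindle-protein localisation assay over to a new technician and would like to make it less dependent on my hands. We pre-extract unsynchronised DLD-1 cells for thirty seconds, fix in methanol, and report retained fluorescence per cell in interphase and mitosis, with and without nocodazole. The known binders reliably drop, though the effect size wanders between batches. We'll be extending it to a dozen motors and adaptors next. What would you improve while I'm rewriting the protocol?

I'd change the readout before adding motors and adaptors. Nocodazole can move them onto other structures that survive extraction, so whole-cell fluorescence can hold steady or rise even for real spindle proteins. In mitosis, dynein, dynactin, Spindly and CENP-E accumulate at unattached kinetochores. In interphase, dynein and partners such as dynactin, BICD2 and LIS1 can collect at the nuclear envelope, so check for a rim in your DLD-1 cells. Add tubulin, centromere and DNA co-stains, and score spindle, poles, kinetochores and cytoplasm separately, plus the nuclear envelope in interphase. Compare prometaphase with prometaphase, since nocodazole changes the mix of stages.

The thirty-second extraction is probably your most operator-dependent step. Specify the buffer, volume and temperature, for example 1 mL PHEM with 0.5% Triton at 37°C, and move one coverslip at a time between prefilled wells on a timer. Test 30, 60 and 120 seconds once, and choose a point where small timing errors barely matter. Keep methanol at −20°C in a chilled block and fix for a set ten minutes.

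Include vehicle and nocodazole for one known binder in every batch, along with a soluble marker and an unextracted coverslip, which reveals loss of loosely attached mitotic cells. Avoid dynein and its partners as that reference, since they can rise in a perfectly good run. Use single-use drug aliquots, fixed seeding density, locked acquisition settings and scripted analysis. Check each new antibody in both methanol and formaldehyde.

For the handover, run three batches side by side, treat each batch as one replicate, and use them to set pass limits for residual tubulin and the reference binder's drop.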